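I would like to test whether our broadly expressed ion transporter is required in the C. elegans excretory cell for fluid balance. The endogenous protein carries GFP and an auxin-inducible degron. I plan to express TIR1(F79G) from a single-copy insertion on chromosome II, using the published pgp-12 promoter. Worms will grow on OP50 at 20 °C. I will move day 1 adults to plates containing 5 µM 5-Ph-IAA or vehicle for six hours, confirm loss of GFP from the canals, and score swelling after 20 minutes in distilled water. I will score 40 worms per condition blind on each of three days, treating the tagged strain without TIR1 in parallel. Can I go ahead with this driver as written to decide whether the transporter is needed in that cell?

The experiment requires that TIR1 remove the transporter from the excretory cell while sparing other tissues. The pgp-12 promoter is an established excretory cell driver that is active in adults, and single-copy insertion avoids the mosaicism of arrays. Low TIR1 expression could let synthesis keep pace with degradation, or the degron could be inaccessible, but the planned check of canal GFP would reveal either failure.

Degradation before treatment could disturb canal development or allow compensation. The F79G variant has very little ligand-independent activity, however, and vehicle-treated worms can be compared with the tagged strain lacking TIR1. That strain also controls for effects of 5-Ph-IAA itself. Six hours of depletion in adults bypasses development and leaves limited time for adaptation.

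Swelling reflects water entry minus water expulsion. Losing the transporter in the hypodermis or intestine could alter entry, but those tissues should retain it with this driver. Spare excretory capacity could conceal a defect at rest, whereas distilled water loads the very process being tested. Although the cuticle limits expansion, healthy adults generally tolerate brief exposure, leaving room to detect impaired clearance. Blind scoring on three days addresses observer bias and daily variation.

Yes, the experiment can go ahead with this driver as written, and confidence in the design is high. If the transporter is needed there, excess swelling should appear only in worms with both TIR1 and 5-Ph-IAA. Normal responses despite loss of canal GFP would indicate no detectable acute requirement under this challenge.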